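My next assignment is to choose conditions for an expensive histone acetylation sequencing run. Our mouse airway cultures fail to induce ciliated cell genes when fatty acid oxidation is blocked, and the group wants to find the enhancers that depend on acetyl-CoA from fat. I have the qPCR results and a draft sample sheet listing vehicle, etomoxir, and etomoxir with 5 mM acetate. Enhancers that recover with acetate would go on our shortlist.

Hold the sequencing order until acetate alone has been tested on differentiation. That is what I will tell the group, because 5 mM acetate, like citrate, can shut differentiation down even at the right pH, perhaps by damping fatty acid oxidation. Ciliary enhancers could stay silent with acetyl-CoA fully restored, and my shortlist would miss them.

I will pilot all four conditions by qPCR in three independent cultures, with equal pH and sodium and a day 0 baseline. If acetate lowers markers about as far as etomoxir does, the rescue tells me nothing. I will then seek a tolerated dose, repeat the rescue, and measure acetyl-CoA last.

Since there may be no usable dose, I will also inhibit SLC25A1 and ATP citrate lyase in separate wells without etomoxir, scoring mature cells near day 10. Restricting cytosolic acetyl-CoA can cost cells their cilia, but experience elsewhere is inconsistent, so our cultures must decide. Before discarding those arms as negative, I will verify that histone acetylation fell and try knockdown or BMS-303141.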